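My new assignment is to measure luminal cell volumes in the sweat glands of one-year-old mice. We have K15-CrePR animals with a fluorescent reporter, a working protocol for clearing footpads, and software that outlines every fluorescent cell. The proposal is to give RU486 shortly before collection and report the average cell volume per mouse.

That average would mix luminal cells with spindle-shaped myoepithelial cells. K15 apparently becomes less selective with maturity, and shortening an adult pulse is unlikely to help. I will give RU486 daily on postnatal days 5–9 and then let the mice reach one year untreated. Because findings differ among labs, I will check paws at day 22 and at harvest with K8 and smooth muscle actin staining. Myoepithelial cells should make up almost none of the labeled coil cells before I call the measured volumes luminal.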